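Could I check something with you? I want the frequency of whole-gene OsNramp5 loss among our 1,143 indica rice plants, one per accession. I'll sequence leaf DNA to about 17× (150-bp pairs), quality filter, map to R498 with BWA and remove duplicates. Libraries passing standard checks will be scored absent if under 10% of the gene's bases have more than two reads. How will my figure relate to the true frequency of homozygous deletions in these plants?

A false absence would require over 90% of an intact gene to have two reads or fewer. At 17×, random sampling leaves roughly seven bases per million that low. Real coverage is more uneven, but OsNramp5 spans several kilobases, and a library passing standard checks is very unlikely to lose nearly all of it. Mapping failure is similarly implausible, since R498 is itself indica and BWA readily tolerates the divergence expected among these accessions.

The opposite error would require stray reads to cover at least 10% of a deleted gene at three reads or more. Other rice Nramp genes are generally too divergent to attract 150-base pairs, and trace contamination would fall well short of that depth. An intronic repeat could contribute, but it would need to span several hundred bases, which is easily checked against the reference's mappability.

The figure should therefore closely match the true frequency of homozygous whole-gene deletions in these plants, even if that frequency is zero. Heterozygotes, at about 8.5×, will correctly score as present. A rare deletion removing nearly all of the gene could also score as absent, and inspecting the breakpoints of any positive calls would distinguish it.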